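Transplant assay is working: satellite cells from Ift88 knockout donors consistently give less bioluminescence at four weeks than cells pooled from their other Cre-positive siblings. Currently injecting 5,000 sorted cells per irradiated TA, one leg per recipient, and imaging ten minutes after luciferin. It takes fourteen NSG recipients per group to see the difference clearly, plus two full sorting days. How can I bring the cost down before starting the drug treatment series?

Start by restricting the control pool to tamoxifen-treated, Cre-positive +/+ donors. The other Cre-positive siblings will include flox/+ mice, and will all be flox/+ if either parent is flox/flox. Those cells lose one Ift88 copy after tamoxifen, which can reduce both ciliation and muscle regeneration, so you are probably paying for extra recipients to detect a narrowed gap. Look up the genotypes behind past pools, and use treated Cre stock of matching background if you have no +/+ siblings. How much one copy matters for engraftment is uncertain, so measure the new gap in a pilot before cutting numbers, keeping any flox/+ donors separate. Sample size scales with the inverse square of the effect, so a 40% larger gap at the same variance would take you from fourteen recipients to about eight.

The surest saving is to inject both legs, with control cells in one TA and knockout cells in the other, randomizing sides. That turns 28 mice into 14 immediately, and pairing may reduce it further by canceling differences in host and luciferin delivery. Irradiate both legs equally and check that the brighter leg doesn't spill into the other region of interest. For systemic drugs, each mouse then provides both genotypes at one dose. For ex vivo treatment, pair drug and vehicle within a mouse.

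Next, reduce measurement noise. Ten minutes may fall on the rising part of the curve, so give 150 mg/kg luciferin intraperitoneally, image every few minutes for half an hour once, and use the plateau thereafter. Analyze log flux, and take an early image to flag failed injections by a preset rule.

Keep 5,000 cells for now, because lower doses tend to engraft more variably. Shorten the sorts by magnetically depleting CD31, CD45, CD11b and Sca1 positive cells first, which may get you down to one day.

Use the paired pilot to size the drug series, allowing more animals for a partial rescue and at least three independent donor preparations. Screening doses in culture first will save whole transplant groups.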